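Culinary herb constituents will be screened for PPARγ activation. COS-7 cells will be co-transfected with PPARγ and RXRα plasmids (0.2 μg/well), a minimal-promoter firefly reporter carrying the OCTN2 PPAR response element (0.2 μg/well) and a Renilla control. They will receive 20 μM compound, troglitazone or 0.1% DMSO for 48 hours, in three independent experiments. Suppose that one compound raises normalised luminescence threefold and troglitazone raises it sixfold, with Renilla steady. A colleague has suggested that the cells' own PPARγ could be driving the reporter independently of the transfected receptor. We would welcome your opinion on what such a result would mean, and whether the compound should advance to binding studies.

The colleague's suggestion is mechanistically fair, since a reporter cannot tell native receptor from transfected receptor. However, COS-7 cells have little PPARγ activity of their own, and plasmid expression should greatly exceed it in the cells that carry the reporter. More importantly, any signal from native PPARγ would still be PPARγ activation. Even a substantial contribution would therefore leave the reason for testing binding intact.

The supporting components deserve a look too. DMSO at 0.1% is matched and unlikely to matter, while binding to serum or plastic and evaporation of volatile constituents would mostly understate activity. RXRα is less passive, because the heterodimer can be activated through either partner, so an RXR ligand could give a threefold rise. That is a credible alternative for some plant lipids and terpenoids, but it is one that binding studies are well suited to resolve.

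Firefly luciferase can also interact with small molecules. Some planar aromatic compounds inhibit and stabilise it, allowing it to accumulate over 48 hours and give more light after lysis and dilution. Steady Renilla argues against toxicity or a general change in expression, but cannot exclude this. The artefact would have to supply most of the threefold rise to overturn the result, which is possible for a minority of compounds but is not the leading explanation without a suggestive structure. A reporter lacking the response element would check it cheaply.

The result would most likely mean that the compound activates transcription through PPARγ–RXRα, and it should advance to binding studies. Its response is 40% of troglitazone's increase over vehicle, although one concentration cannot distinguish partial agonism from low potency. A concentration series and competitive binding to the PPARγ ligand-binding domain are the next steps, with RXRα tested if PPARγ binding is absent. Direct agonism should be claimed only after that work.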